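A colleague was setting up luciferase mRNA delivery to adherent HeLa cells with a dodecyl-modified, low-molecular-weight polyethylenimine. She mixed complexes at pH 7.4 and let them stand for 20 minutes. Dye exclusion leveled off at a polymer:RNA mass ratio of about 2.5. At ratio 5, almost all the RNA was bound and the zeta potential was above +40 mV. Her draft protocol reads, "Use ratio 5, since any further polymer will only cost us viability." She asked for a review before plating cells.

The viability prediction needs a particle diameter behind it. A lipid-modified polycation can require more polymer to stay dispersed than to bind RNA, so ratio 5 could contain micron-sized aggregates despite its encapsulation and charge. It could then be both more toxic and more strongly transfecting than ratio 10 or 20.

The likely reason is that aggregates sink onto the monolayer and raise the delivered dose. Settling velocity is v = Δρgd²/(18η), where Δρ is density above the medium's, g is gravitational acceleration, d is diameter and η is viscosity. At equal density, tripling the diameter makes settling nine times faster.

She should revise the protocol as follows.

1. Prepare ratios 5, 10 and 20, which are two, four and eight times the binding threshold. Keep RNA per well constant.
2. Size each by dynamic light scattering after the full 20 minutes, ideally in culture medium too, and then measure viability and expression. Sizing matters most, and an acceptable polydispersity index does not excuse a diameter near a micron.
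3. Remake any aggregating ratio at about pH 5.4 to protonate more amines, leaving polymer and RNA amounts unchanged. Include buffer-only and polymer-only wells. If the particles shrink and viability recovers, aggregation is implicated.
4. Image labeled RNA at about 4, 8 and 24 hours. Large puncta and an early uptake peak would support settling.
5. Choose among the dispersed, well-tolerated preparations using the endpoint her project needs. She should try a higher ratio before adopting acidic mixing, which can reduce delivery.

The evidence for this behavior is narrow, so her own measurements must set the thresholds. Settling is an inference, and pH may alter more than size. If every preparation proves dispersed, free polymer may well dominate toxicity, and ratio 5 could be the right choice after all.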